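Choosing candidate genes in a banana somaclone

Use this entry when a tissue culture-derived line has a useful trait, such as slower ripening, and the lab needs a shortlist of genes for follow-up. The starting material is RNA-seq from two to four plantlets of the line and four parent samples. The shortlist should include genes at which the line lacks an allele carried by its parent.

1. Compare each plantlet with the parent group on its own. Plantlets of a line can carry different megabase-scale losses, so requiring agreement can strike a whole region from the shortlist even when about 90% of plants have lost alleles there. This is established for one chromosome of one triploid line, while some other banana lines have replicates that agree.

2. Use only sites heterozygous in all parent samples, with depth above 10 and more than five reads per called allele. Thin coverage can make an allele vanish by chance.

3. Plot newly homozygous sites by position, and keep clusters spanning neighboring genes even if only one plantlet has them. Reject isolated low-depth calls amid parental ratios, because a large event would affect the neighbors too.

4. Run each parent sample against the remaining parents. This shows the background that a cluster must exceed. If you inherited a consensus list and find no extra clusters, keep that list, but do not describe the line as uniform. A few samples can miss other types.

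5. Confirm each region in genomic DNA, because silencing can imitate loss in RNA. Record it as allele loss. Deletion of one copy is the likely explanation, although recombination has not been excluded.

6. Genotype root DNA from about 50 plantlets, because a loss seen once may be either predominant or rare. The sample sizes here and in the next step are working recommendations that have not been compared with others.

7. Genotype three leaves, one stem, one rhizome and three roots from each of three plants, with matching parent controls. An allele can be essentially gone from roots yet persist at a reduced level in leaves and stems.

8. List the genes in every confirmed region, with its prevalence and the organs affected. Give priority to regions whose loss accompanies the trait from plant to plant.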